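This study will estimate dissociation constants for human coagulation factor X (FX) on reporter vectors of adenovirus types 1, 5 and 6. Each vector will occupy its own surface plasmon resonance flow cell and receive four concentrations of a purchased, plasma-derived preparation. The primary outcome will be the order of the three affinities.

Plasma FX can distort sensorgrams on certain adenovirus types, so a common preparation does not ensure a fair ranking. As a precaution of unproven benefit, we will incubate FX with the factor Xa inhibitor GGACK (125 µM, 30 minutes, on ice). Treated and mock-treated portions will be dialyzed separately, quantified and injected repeatedly over fresh surfaces of every type. Stable agreement will permit ranking, whereas stable disagreement will leave that affinity open. If both behave poorly, we will investigate protease activity, aggregation and the surface. If only treated FX performs well, it will supply all three estimates.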